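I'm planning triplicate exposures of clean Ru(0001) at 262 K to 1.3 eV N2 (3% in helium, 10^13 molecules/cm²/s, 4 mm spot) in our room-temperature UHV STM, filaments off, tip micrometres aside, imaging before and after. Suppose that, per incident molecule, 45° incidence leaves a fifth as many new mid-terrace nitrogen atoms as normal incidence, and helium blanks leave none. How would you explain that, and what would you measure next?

Tilting to 45° halves the energy directed along the surface normal, from 1.3 to 0.65 eV. Since N2 faces a high dissociation barrier on ruthenium terraces, I would expect sticking to fall.

Could molecules rebounding from the tip or walls supply the atoms instead? Thermalized N2 sticks with a probability of roughly 10^-12, mainly at steps, many orders of magnitude below the fast beam. Even repeated wall collisions cannot close that gap, and the filaments that might activate it are off. Nitrogen formed at steps also hops at most about once in several hours at 262 K, so it cannot populate mid-terrace sites. I would check that the tip does not shadow the imaged patch at 45°, although a full shadow would leave almost no atoms.

I read the fivefold drop as direct, activated dissociation in which normal momentum is more effective than parallel momentum. Two angles do not establish strict normal-energy scaling, so I would next measure sticking at 0.65 eV and normal incidence, changing the seeding at fixed nozzle temperature to keep vibrational excitation similar. A match to the 45° yield would support that scaling, while a lower yield would show that parallel motion also helps. Further angles and energies would then map the dependence.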